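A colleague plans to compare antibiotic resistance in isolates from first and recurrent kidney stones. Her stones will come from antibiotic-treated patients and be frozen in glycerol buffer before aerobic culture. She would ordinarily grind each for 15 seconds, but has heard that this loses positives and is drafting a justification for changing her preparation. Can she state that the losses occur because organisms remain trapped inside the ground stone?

No, that wording outruns what is known. She can say outright that brief grinding of thawed stones misses around a quarter of those positive after bead beating, which would cost her isolates. Counts near the plating limit likely account for some misses, though richly colonized stones are missed as well. Trapping is a candidate explanation, alongside differences in the fragments cultured, such as their weight. She should justify the change by the better recovery, and beat each stone once for 15 seconds with metal beads before collecting isolates.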